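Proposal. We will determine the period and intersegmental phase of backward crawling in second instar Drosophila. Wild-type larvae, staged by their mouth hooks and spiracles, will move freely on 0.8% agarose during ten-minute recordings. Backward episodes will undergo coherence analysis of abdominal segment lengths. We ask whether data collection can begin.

Review. Mixed ages would be the usual objection, but staging by anatomy deals with that. My concern is that the design waits for an occasional act and then treats it as a continuing oscillation. Episodes that end almost as they begin offer too few repeats to establish frequency or phase.

Third instars rarely exceed two spontaneous backward waves. I suspect that younger larvae are similar, in which case poor coherence might be misread as an immature motor circuit.

I recommend a pilot first. In third instars, tying a single filament of dental floss around the thorax and leaving it there yields bouts of 3–10 waves. The effect is unexplained, and may not carry over to a smaller, more delicate animal. Tie several second instars just enough to indent the body, using a looser loop on a fresh larva if peristalsis ceases. Film tied and free animals for two minutes each, and adopt the tie if it supplies more straight bouts of at least three waves.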